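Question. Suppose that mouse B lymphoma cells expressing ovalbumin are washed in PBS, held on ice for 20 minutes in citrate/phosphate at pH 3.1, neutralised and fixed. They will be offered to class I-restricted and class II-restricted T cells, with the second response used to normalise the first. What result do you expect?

Model answer. The design assumes that its reference is untouched by the treatment. Whenever a reference falls together with the signal, their ratio understates the effect.

Class II is considered resistant to acid washes of a few minutes, but this exposure is much longer. Class I recognition should fall, and class II may fall too, making successful stripping look poor.

In human B-lymphoblastoid cells, this treatment can erase recognition of both classes while the cells survive. The reason is unknown, so for mouse cells it remains a suspicion. Compare each response with its own unstripped control immediately after washing, check viability, and confirm that peptide pulsing restores stimulation. If class II recognition is near zero and the cells are healthy, reculture an unfixed portion and fix samples over several days. That measures class II replenishment directly, whereas inducing the antigen can add days of delay.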